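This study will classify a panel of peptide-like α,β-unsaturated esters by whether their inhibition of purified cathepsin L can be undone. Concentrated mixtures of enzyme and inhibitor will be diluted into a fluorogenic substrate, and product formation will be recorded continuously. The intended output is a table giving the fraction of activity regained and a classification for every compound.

Recovery will be compared after 1 and 12 hours of preincubation. Some such esters inhibit fully well before the first time and still allow recovery then, yet allow almost none at the second, so flattened progress curves will not determine timing. Each final steady rate will be divided by that of an age-matched vehicle control.

Because a reversible aldehyde also loses recovery, declining compounds will undergo prolonged dialysis and mass spectrometry, counting as irreversible only if inactivity and adduct both persist. Only substantial, stable recovery will be entered as reversible over 12 hours.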